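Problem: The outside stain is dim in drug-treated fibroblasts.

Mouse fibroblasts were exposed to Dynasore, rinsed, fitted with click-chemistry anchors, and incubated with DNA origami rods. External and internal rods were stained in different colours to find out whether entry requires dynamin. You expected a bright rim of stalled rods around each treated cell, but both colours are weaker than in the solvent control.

The stain may be working properly. Prior exposure to an endocytosis inhibitor can leave cells binding fewer DNA structures, even with chemical anchors, so two dim signals are a reasonable outcome.

Using background-corrected intensities per cell, calculate treated/control separately for each colour. Suspect an entry defect when the inside value falls much further than the outside value. If they fall together, poor attachment could explain both. This behaviour has been examined in few settings and its cause is unsettled, so confirm it by comparing rod binding at 4 °C.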